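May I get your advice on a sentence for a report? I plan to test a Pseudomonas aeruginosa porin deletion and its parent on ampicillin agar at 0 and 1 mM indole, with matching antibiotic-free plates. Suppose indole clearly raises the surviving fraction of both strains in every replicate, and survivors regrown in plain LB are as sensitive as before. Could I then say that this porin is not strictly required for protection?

Yes, you could. A single indole dose misleads when a mutant shows no protection and its gene is then declared necessary. That happens with P. aeruginosa oprM, mexB and ampC mutants on ampicillin agar, which are protected at a different dose. In your scenario the deletion is protected, so protection demonstrably occurs without the porin, and no other concentration could undo that finding.

For each strain, report the ampicillin count divided by the antibiotic-free count at 0 and 1 mM. Then write that the porin is not strictly required for indole's protection.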